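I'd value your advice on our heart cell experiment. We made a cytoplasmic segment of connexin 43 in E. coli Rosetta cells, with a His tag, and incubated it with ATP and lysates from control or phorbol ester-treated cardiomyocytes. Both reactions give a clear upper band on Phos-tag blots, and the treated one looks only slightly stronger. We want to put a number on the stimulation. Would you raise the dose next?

Before changing the dose, find out whether that upper band is already in your substrate stock. Bacteria can phosphorylate a foreign protein with no kinase domain, and a shared background would make strong stimulation look slight. Support for this is still sparse, but the check is quick.

Run the stock before and after phosphatase on Phos-tag and conventional gels. Existing phosphorylation shows as an upper band confined to the Phos-tag gel and diminished by treatment.

If it is present, and your kinase does not rely on priming, incubate the batch with untagged alkaline phosphatase at 37 °C in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Stop once the band no longer decreases. Recapture the segment on Ni-NTA to keep phosphatase out of your assay, dialyze into reaction buffer without phosphate or EDTA, and inspect it again.

Now repeat both conditions on one gel, with a no-lysate control and complete reactions stopped on mixing. Express the upper band as a fraction of both bands, subtract the starting fraction, and compare the two increases.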